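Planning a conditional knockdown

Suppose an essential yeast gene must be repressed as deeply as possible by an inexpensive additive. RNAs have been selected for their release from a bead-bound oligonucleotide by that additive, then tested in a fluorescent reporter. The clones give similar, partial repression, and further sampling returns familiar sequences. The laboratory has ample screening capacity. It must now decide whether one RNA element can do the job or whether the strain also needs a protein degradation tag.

Concluding that the tag is necessary would mistake the limit of the selection for the limit of the library. Capture-SELEX recovers only RNAs that first hybridise to the oligonucleotide. Aptamers whose folds enclose the docking sequence are discarded, including any powerful repressors among them. Sampling the same pool more deeply does little to bring them back.

Before redesigning the strain, couple the additive to resin, leaving its binding groups exposed, and perform about ten column rounds on the original library. Clone rounds six, eight and ten separately into the reporter's 5′ UTR. Presort for expression without additive, normalise each clone to a constitutive fluorophore, and divide untreated by treated expression.

Begin with about 100 clones per pool, then devote the remaining capacity to the late column pools. Continue even when their medians are near one, because columns reward binding and yield switches only rarely. Confirm outliers by retransformation and vary their closing stems in length and stability.

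Base the decision about the tag on the best optimised clone from either route. Support for a column advantage is limited, and this comparison tests it for your additive.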